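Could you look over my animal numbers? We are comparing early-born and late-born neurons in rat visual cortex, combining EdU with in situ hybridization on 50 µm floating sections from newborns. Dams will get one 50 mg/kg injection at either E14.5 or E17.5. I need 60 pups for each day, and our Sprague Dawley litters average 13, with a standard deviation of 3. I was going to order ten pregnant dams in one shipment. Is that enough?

The usual plan pairs the familiar BrdU dose with the colony's normal litter size, but EdU is the more toxic compound. Above about 25 mg/kg, even one injection can mean fewer live births, so you may not get 13 per dam. Injecting later is no reliable safeguard.

1. Reduce the dose to 25 mg/kg before enlarging the order. This matters most. At 10 to 25 mg/kg, expect nearly normal litters and clear labeling. Count the sperm-positive day as E0.5.

2. Address weak signal at the bench. After hybridization, incubate permeabilized sections for 30 minutes in PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, combined fresh in that order.

3. Multiply 13 by the fraction of pups retained to get the treated mean, m. Assume a fraction near one at the reduced dose. If you must go higher, measure it in a pilot that scores lost litters as zero.

4. Find the smallest n for which n × m − 1.645 × s × √n reaches 60, with s = 3. This gives roughly 95% assurance for each group. Five dams give about 54 and six give about 66, so plan on six separate dams per day, twelve altogether. For illustration only, a loss of one quarter would raise that total to sixteen, and a loss of half to twenty-four.

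5. Split the shipment, since neither the threshold nor the size of the loss is well established. Check the first births against colony records, and confirm that the early injection labels deep layers and the late one upper layers. If litters run small and staining is strong, shift toward 10 mg/kg.

This advice does not establish safe doses for mice, repeated injections or pups raised beyond birth. A normal litter count also cannot tell you that the labeled neurons are healthy.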